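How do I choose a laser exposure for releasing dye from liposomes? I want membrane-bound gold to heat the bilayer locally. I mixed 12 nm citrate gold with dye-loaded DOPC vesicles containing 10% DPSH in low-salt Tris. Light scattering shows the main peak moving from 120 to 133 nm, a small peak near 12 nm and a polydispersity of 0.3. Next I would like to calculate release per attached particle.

The usual calculation assumes that thiols captured the gold, but yours is probably free. DPSH's phosphate makes vesicles negative, repelling citrate particles before bonding, and a shifted peak alone proves nothing.

First make positive vesicles from DOPC, DOTAP and DPSH (65:25:10 by mass), confirming their zeta potential. As a starting point, stir 100 µL at 3 mg/mL into 220 µL of colloid (1 mM gold atoms) for two hours. Look for an increased Z-average, one peak and polydispersity near 0.2 or below. Then check dye retention, quantify bound gold and calibrate exposure.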